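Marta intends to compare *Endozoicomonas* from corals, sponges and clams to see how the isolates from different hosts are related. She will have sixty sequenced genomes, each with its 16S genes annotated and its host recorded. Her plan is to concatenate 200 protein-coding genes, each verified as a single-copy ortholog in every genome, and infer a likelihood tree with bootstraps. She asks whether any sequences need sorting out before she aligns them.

The extra step one might think of for this genus is sorting by 16S copy type. An *Endozoicomonas* genome can carry divergent 16S copies, and an alignment that mixes them could group sequences by copy instead of by organism. Keeping the dominant type is therefore a reasonable precaution for a 16S tree, although its benefit is not established. Even then, likelihood, parsimony and Bayesian trees of hundreds of 16S sequences disagree pairwise on about two-thirds of their splits, which is why host claims from such data should rest on clades common to all three.

Marta's alignment, however, contains only verified single-copy protein-coding genes. The 16S genes sit in her annotation files and never enter it. However much those copies differ, they cannot affect her tree, and discarding genomes because of them would only cost her host coverage. The two-thirds figure also describes 16S trees, and is no forecast for hers.

She should keep all sixty genomes, align the orthologs, run the planned analysis and read its branch support in the ordinary way.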